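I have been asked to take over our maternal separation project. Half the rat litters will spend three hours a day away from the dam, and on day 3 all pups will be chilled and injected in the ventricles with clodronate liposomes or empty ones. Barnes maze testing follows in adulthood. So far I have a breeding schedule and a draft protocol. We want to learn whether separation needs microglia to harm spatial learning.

Ordinarily I would look for a deficit confined to separated rats given empty liposomes, but that treats those rats as having met only one challenge. They will also have been chilled and injected, and their microglia will have swallowed particles that may change them. If learning suffers only after that combination, clodronate could prevent the deficit even though separation alone does nothing.

So I need eight groups: uninjected, saline, empty liposomes and clodronate, each with and without separation. For each sex and treatment I will subtract the normally reared mean from the separated mean, then compare those differences using interaction contrasts with confidence intervals.

If all three controls share a deficit that clodronate reduces, I can argue for microglia in separation itself. If it appears only with empty liposomes, I suspect the vehicle. If saline rats share it and uninjected rats do not, I suspect the procedure.

Evidence for this worry is slim, so I will also compare the percentage of unbranched microglia in extra pups a day after saline or empty liposomes.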